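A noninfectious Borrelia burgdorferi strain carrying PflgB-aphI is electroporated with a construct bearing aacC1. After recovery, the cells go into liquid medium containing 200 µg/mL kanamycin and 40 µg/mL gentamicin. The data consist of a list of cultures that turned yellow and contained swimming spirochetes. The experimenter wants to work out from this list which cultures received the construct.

The resident aphI cassette also affects gentamicin susceptibility. Any cell can multiply when the dose lies below its minimum inhibitory concentration (MIC), so growth identifies transformants only if:

parent's MIC ≤ dose < transformant's MIC.

Without aphI, the lower bound is around 20 µg/mL. The cassette can roughly quadruple it, giving 4 × 20 = 80 µg/mL. Thus 40 fails the condition, and the list cannot identify transformants. Since aacC1 permits growth at several hundred µg/mL, select with 80 or more. Backgrounds may differ, so confirm the lower bound beforehand by titrating the marked parent.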